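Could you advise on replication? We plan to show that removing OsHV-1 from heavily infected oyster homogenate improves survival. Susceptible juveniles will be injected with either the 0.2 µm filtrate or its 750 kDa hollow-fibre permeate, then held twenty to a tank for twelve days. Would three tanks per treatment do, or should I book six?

Before booking, consider that you're measuring removal through a response that may have plenty in reserve. Until the reserve is exhausted, the response hardly moves. Yeast cells, for example, can still import proteins into their peroxisomes with much less of the carrier Pex7 than usual, because they make far more than they need.

Your homogenate may hold a comparable surplus of virus. If so, six tanks would just give a more precise absence of benefit, and you might conclude that the virus doesn't matter.

Those fibres look tight enough on paper, but can pass about 5% of OsHV-1, including infectious particles. That is only a 1.3-log reduction, and the permeate can kill about as well as the feed, probably because the dose is still more than sufficient.

Switch to 500 kDa, the loosest membrane known to give permeate that spares oysters. The evidence is limited, so spend your spare tanks on a pilot of feed, permeate and seawater, with qPCR to establish each dose. Tighten the cutoff if the permeate kills, and set replication once it doesn't.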